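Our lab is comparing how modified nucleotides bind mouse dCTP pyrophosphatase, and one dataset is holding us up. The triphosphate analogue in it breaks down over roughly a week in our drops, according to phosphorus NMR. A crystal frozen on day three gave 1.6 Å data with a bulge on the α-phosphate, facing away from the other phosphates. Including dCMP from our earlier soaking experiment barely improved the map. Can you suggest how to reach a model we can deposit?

Let another batch of those co-crystals run to completion, and take your dCMP model from them. Hydrolysis by in-line attack leaves an oxygen opposite the broken bond, where your bulge lies. Product can stay that way even when neither metal nor leaving group remains ordered. Soaked dCMP may turn its phosphate elsewhere, so its poor fit does not exclude a mixture.

1. Keep the conditions identical and never refresh the analogue.
2. Fit a first-order constant k to your NMR data. Harvest near 3/k and at later times, as crystals may react at a different rate.
3. Verify that omit maps retain the monophosphate but lack both outer phosphates.
4. Build the product from ligand-free refinements of several crystals, then overlay it and the soak on the day-three model.
5. If it fills the bulge, refine it at 1 − q alongside substrate at q, keeping tetrahedral geometry and estimating q from the departing phosphates.

This approach draws on a single dUTPase. Your product might relax or escape, which the older crystals will reveal.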